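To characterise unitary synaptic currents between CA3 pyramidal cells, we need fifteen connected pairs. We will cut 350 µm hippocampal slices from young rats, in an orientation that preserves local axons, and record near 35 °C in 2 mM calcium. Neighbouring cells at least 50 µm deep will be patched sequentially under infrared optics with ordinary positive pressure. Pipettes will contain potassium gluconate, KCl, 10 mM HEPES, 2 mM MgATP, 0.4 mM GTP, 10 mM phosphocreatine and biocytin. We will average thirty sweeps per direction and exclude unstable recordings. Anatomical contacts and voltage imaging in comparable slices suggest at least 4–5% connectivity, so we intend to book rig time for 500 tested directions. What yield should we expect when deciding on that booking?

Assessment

At 4–5%, 500 directions would give 20 to 25 connections, comfortably above fifteen. But you will count only synapses that release transmitter after two pipettes have been pushed into the tissue. Anatomical contacts need not transmit, and voltage imaging can test cells without that disturbance.

Severed axons are an obvious loss, but your depth and orientation limit it, and estimates from comparable slices already include it. Small currents are also unlikely to explain a large shortfall. Averaging thirty sweeps cuts noise about 5.5-fold, so 5 pA of noise falls below 1 pA. Even with a release probability of 0.2, thirty straight failures would occur only about once in a thousand tests.

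The approach to the cells is more troubling. Positive pressure sprays internal solution over the neighbourhood you are about to test. Its potassium, diluted a hundredfold, adds only around 1 mM and clears quickly. ATP is different, because extracellular enzymes rapidly convert it to adenosine, which strongly suppresses glutamate release at these synapses through A1 receptors. The same dilution of 2 mM ATP leaves 20 µM, and even a thousandfold dilution leaves 2 µM, enough to matter. Sequential patching repeats the exposure, so real connections could look absent in perfectly stable recordings. How long suppression would last is uncertain, but paired recordings in rat CA3 slices commonly yield only about 1%, whatever the cause.

At that rate, 500 directions give about five pairs, with almost no chance of fifteen. You would need 1,500 to average fifteen, and about 2,000 for a 90% chance of reaching it.

For the protocol as written, budget on roughly 1%, or five pairs from your intended booking. I am fairly confident that 4–5% is optimistic, and less sure that ATP is the main reason. Fill the pipette tips with ATP-free solution and keep approach pressure minimal, but allow for 2,000 directions until your own yield justifies releasing the time.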